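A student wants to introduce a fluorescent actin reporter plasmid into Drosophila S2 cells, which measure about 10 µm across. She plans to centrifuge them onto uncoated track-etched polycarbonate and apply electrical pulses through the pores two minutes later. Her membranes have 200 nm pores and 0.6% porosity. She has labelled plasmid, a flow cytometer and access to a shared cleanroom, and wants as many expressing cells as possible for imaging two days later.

**Question 1. Which choice should she settle first, and why?**

She should settle the membrane surface. It is natural to think that centrifugation presses cells tightly onto any material, but a good seal probably depends on adhesion forming within those two minutes. For INS-1 beta cells on this schedule, bare, polyvinylpyrrolidone-coated and even fibronectin-coated polycarbonate deliver very little, while alumina delivers dramatically more. The evidence is limited to that line, is thinnest for fibronectin, and supports sealing only indirectly. She should therefore test alumina against her own membrane with S2 cells.

**Question 2. How should she set up that test?**

She should deposit about 12 nm of alumina by atomic layer deposition at 90 °C. This narrows the pores by twice the thickness, to about 176 nm. Pores per cell equal porosity fraction × (cell diameter / pore diameter)², so the nominal values give 0.006 × (10,000 / 200)², or 15.

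On each surface, she spins about 2,700 cells/mm² at 200g for one minute and places the membrane on 0.2 mg/ml labelled plasmid in water. With electrodes 0.5 mm apart, she starts with two 40-second trains of 28 V, 200 µs pulses at 40 Hz. Every sample gets the same two-minute delay. Untreated cells and cells pulsed without plasmid serve as controls.

**Question 3. How should she judge the outcome?**

She measures the label immediately to compare delivery. If it is poor, she checks spare membranes for clumping over several hours before raising the voltage, since clumping suggests weak adhesion to the surface.

She also reseeds a known number of cells and records expression and absolute counts at 48 hours. Viability staining alone overlooks detached cells. Losses confined to plasmid-treated samples suggest trying a lower dose, although more cells may then go untransfected.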